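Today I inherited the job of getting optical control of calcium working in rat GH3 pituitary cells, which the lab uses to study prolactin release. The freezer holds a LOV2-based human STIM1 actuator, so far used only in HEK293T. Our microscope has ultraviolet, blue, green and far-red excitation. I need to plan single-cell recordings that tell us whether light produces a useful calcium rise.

Above all, I must measure response against expression across the entire range, with and without added channel. An actuator that depends on native Orai can perform worse as its level rises, even though almost any expressing HEK293T cell responds. Judging it by the brightest cells could make me discard a working tool. This behavior is known from one β-cell line and its cause is untested, so GH3 may well differ.

1. I will compare the actuator alone with actuator plus human Orai1 on one transcript, each with a near-infrared reporter. The Drosophila actuator with Drosophila Orai is a faster option, but I must not mix species.
2. I will include faintly positive cells and nonresponders.
3. I will take an unstimulated baseline, F0, with a red indicator. Fura-2 excitation can switch on LOV2 within seconds, so with that dye only the first ratio frame counts as resting.
4. I will compute (F − F0)/F0, or the ratio change, at one fixed time. I will start near 100 seconds for the human actuator or 15 seconds for the fly pair, then adjust from the traces.
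5. I will graph response against reporter brightness, look at the shape and run a two-sided correlation test.
6. I will also graph resting calcium against brightness, because a high F0 makes responses look small. Nuclear NFAT in cells fixed in darkness will give me an independent check for leak.
7. If the slope is negative, I will lower expression or move to the paired construct, which should respond about equally at any brightness. Recovery in bright cells is enough, and the slope need not turn positive. Doses will stay modest, especially for the fly pair, whose dark activity grows with expression.

Should the project turn to the pituitary cells' own Orai, I will titrate the actuator and leave out the extra channel.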